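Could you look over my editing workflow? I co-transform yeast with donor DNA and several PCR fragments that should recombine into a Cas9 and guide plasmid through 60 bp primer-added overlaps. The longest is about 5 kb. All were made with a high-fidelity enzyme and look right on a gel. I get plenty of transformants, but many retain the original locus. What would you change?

I would first find out whether the long fragment has its overlaps. It can lack them with no visible shift on a gel, leaving cells to form a selectable plasmid that carries no Cas9.

Buy roughly 20-base primers for the extreme tips of each fragment, and use them on diluted, purified material. Avoid the long primers, as they would repair the defect you are looking for. Run a reaction without template and, if you have one, a finished plasmid. Should both plasmid and fragment fail, troubleshoot the PCR.

When the fragment alone fails, go back to its original template with another enzyme. PrimeSTAR GXL is worth trying despite its higher stated error rate, because absent overlaps can cost more edits than occasional mutations do. Support for this is slim, so have the new product pass the same check.

Then use about 50 fmol per plasmid fragment and 500–1000 ng per donor. Compare the edited fraction with your earlier one, and amplify across all plasmid junctions in the remaining unedited colonies to see what is missing.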